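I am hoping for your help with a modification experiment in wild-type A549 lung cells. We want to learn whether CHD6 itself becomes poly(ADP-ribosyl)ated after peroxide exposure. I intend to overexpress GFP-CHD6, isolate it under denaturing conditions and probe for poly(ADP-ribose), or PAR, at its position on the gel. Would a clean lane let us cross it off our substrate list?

No. Overexpressed CHD6 lowers PAR in A549 cells, so your construct could hide its own modification.

First treat GFP-CHD6 and GFP-only cultures for 1 hour with 5 µM PARG inhibitor, with and without 1 mM peroxide. Compare total PAR, scoring stained GFP-positive cells if transfection is patchy. If induction is much weaker with the fusion, precipitating endogenous CHD6 from untransfected cells is worth trying. Capture on biotin-PAR beads tests association and cannot establish covalent modification. Keep CHD6 on your list whenever a blank comes from an input without clearly induced PAR.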